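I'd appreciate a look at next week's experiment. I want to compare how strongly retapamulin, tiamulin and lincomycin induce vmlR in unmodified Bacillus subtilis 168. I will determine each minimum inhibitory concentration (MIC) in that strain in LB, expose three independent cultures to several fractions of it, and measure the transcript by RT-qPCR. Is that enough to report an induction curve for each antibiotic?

An induction curve belongs to the strain in which it was measured. That becomes a difficulty when a tagged derivative stands in for its parent: C-terminal His6 on VmlR, for instance, leaves tiamulin resistance alone while lowering retapamulin resistance around eightfold. Such a reporter needs comparing with its parent and a knockout on every drug.

Your cells make native VmlR, and your MICs and RNA will come from the same unmodified strain. There is no tag to validate, so the ordinary design answers your question.

Split each exponential culture among the drug doses and a matched solvent control. Keep exposure times equal, record growth and stabilise the RNA promptly at harvest. Check primer efficiencies, include controls without reverse transcriptase, and use reference genes that remain steady under these treatments. Normalise each sample to those references and then to its own culture's solvent control.

Go ahead next week, and plot fold induction against both concentration and fraction of MIC, showing the variation among your three cultures.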